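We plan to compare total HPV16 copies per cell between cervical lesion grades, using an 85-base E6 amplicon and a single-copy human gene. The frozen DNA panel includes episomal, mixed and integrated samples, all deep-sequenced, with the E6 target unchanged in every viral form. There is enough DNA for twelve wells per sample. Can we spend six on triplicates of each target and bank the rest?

**Best answer:** One short amplicon applied to several forms of a genome does invite caution, because a narrow detector can undercount forms that it wasn't built for. That requires some form to escape it. In integration testing, this happens when the circle breaks outside a short E2 target, so the ratio stays normal and the sample is called episomal.

You are counting viral copies, however, and every form in your panel carries the same E6 target. Wherever a genome has opened, each retained target contributes equally, so none is hidden from your total.

Go ahead with triplicates and a standard curve for each target. Spread lesion grades across plates, calculate copies per cell as twice the E6 count divided by the human gene count, and bank the remaining DNA.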